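Iodixanol's job is to match a gel's refractive index to that of embedded cells, so that a microscope can see deep inside. This takes a great deal of it, and far less already prevents collagen from assembling into a gel. Any ingredient used so liberally to set the conditions may also change the process under study.

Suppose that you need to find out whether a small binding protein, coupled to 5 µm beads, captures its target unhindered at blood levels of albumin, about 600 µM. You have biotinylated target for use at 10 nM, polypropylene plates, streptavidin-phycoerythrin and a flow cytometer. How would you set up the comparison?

Begin by finding the ingredient supplied in bulk.

| Role | Gel | Beads |
|---|---|---|
| Abundant ingredient | Iodixanol | Albumin |
| Purpose | Improve imaging | Imitate blood |
| Process exposed | Fibril assembly | Target capture |

The match predicts no direction, and although iodixanol can be added afterwards, albumin must be present during binding. What is known, tentatively, comes from cell display, where albumin can elevate binders' signals while non-binders remain at background. If beads behave likewise, partial competition could go unseen, and blank beads would give no warning.

To find out, couple an unrelated binder of the same target, lacking albumin affinity, to another batch. Take candidate, reference and non-binding beads from zero to 600 µM albumin, with several high points and constant target. Measure the candidate's tolerance against the reference curve, whatever its slope.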